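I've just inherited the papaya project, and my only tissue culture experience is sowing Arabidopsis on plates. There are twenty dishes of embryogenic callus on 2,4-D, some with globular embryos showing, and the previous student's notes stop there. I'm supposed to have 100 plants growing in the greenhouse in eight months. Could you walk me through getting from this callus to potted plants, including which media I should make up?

Start moving the embryos off 2,4-D now, since it holds back their development. Eight months is feasible, with little slack. Keep five dishes as backup, subcultured every three to four weeks in darkness on their current medium.

Your base is MS with vitamins, 30 g/L sucrose and 8 g/L agar, pH 5.8. Work at 26 to 28°C.

For maturation, spread small, yellowish, granular clumps on hormone-free, half-strength medium in dim light for four to eight weeks. Move embryos with cotyledons to full-strength medium under 16-hour days for about a month, trying half with 0.2 mg/L BAP and 0.02 mg/L NAA, as genotypes differ. Grow them on for another month in hormone-free, vented jars.

Give rootless 2 to 3 cm shoots three days on half-strength medium with 2 mg/L IBA, then move them to sterile vermiculite moistened with hormone-free liquid medium. Prolonged auxin gives stubby, callused roots. If taproots are consistently weak, germinate a few dishes with 30 g/L glucose replacing the sucrose. This can strengthen roots in black pepper but may not in papaya, so compare roots and survival in pots before switching.

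Pot into peat and perlite under a shaded dome, venting gradually over three to four weeks. Water sparingly, because papaya rots easily.

Aim for 400 to 500 embryos and 200 plantlets, in staggered batches. If few germinate by month three, multiply your best shoots on 0.5 mg/L BAP with 0.1 mg/L NAA. Ask now how old the callus is, since old lines regenerate poorly, and whether it's transgenic and needs selection.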